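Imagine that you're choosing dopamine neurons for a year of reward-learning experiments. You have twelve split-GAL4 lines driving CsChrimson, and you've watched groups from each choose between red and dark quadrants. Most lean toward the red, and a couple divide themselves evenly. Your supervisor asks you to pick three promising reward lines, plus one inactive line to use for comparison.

You're tempted to take three positive lines and use an evenly divided one as your inactive comparison. But what would these flies do if the driver targeted nothing?

They might well walk into the light. Empty split-GAL4 flies with the effector can do that reproducibly, even when ordinary empty GAL4 flies don't. We have little evidence on how widespread this is, so you must check your own stocks.

Suppose, just for the arithmetic, that the control's preference index is +0.25. Your promising line at +0.25 adds nothing. Your inactive line at zero has an effect of −0.25. You could spend a year comparing neutral neurons with aversive ones.

So cross the double empty hemidriver stock to the same CsChrimson stock. Rerun your lines with those controls interleaved, keeping rearing, retinal and brightness alike. Subtract the control mean from each line's mean, with groups as replicates and a correction for twelve comparisons. Shortlist lines reliably above the control. For your inactive line, demand that the difference's whole confidence interval fit within a margin you chose beforehand.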